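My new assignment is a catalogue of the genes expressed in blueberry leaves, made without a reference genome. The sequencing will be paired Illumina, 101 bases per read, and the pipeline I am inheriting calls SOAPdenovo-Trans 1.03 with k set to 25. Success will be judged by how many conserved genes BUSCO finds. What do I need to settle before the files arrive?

Reads are imperfect copies of cDNA fragments, often ending in weak bases or adapter. My instinct is to tidy them lightly with Skewer, which usually helps Trinity or Trans-ABySS slightly. Here it would roughly halve my BUSCO recovery.

So I need default Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if almost one read in four goes.

On reads filtered that strictly, k = 21 or multiple k-mers can make this assembler at least as complete as Trinity. I will try both against Trinity and choose from the scores.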